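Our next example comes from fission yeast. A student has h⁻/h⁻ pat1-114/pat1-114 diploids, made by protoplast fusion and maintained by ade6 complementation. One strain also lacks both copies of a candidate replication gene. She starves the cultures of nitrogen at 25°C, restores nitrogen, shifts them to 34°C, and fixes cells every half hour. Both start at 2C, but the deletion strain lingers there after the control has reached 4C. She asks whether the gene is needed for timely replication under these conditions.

A hasty verdict would discard a useful result by blaming the lingering cells on ade6 selection. Let us recall when that objection has force. If you cross ordinary h⁺ and h⁻ strains and rely on starvation to induce meiosis, each diploid must express both mating types. Some express only one and should sit at 2C, while others mate and swell the higher peaks. For that experiment, you would build nonswitching H1Δ17 parents with a different resistance marker linked to each mat1 allele.

Now look at what triggers her meiosis. The temperature shift inactivates Pat1, which bypasses mating-type control. Her cells do not need both mating types to respond, and an h⁻/h⁻ culture offers them no mating partners.

She should therefore carry on as usual. She gates out clumps, plots the fraction remaining at 2C against time, and compares the times at which half the cells have left that peak, using independent cultures. Her conclusion applies to Pat1-induced meiosis, which can miss controls that operate during normal entry.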